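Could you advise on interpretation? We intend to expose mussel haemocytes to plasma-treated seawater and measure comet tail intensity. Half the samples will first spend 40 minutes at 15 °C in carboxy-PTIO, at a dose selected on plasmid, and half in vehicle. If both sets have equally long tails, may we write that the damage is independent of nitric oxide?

Your inference relies on a tool behaving in intact cells as it does on an isolated molecule. Living things can be hurt by the tool itself, and an assay that totals injury can't tell who caused it. Tails produced by your pretreatment could therefore mask real protection, making nitric oxide look irrelevant.

This can happen in lymphocytes, where carboxy-PTIO causes heavy comet damage on its own despite protecting naked DNA. Results elsewhere are mixed, and for haemocytes it is only a suspicion. To settle it, hold haemocytes in untreated seawater with the same dose for 40 minutes at 15 °C, beside vehicle, seawater-only and positive controls. If the scavenger raises the baseline, find a lower dose that still protects plasmid, or switch compounds. While that control is missing or high, write that nitric oxide's role is undetermined, and name reagent damage as a confounder.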